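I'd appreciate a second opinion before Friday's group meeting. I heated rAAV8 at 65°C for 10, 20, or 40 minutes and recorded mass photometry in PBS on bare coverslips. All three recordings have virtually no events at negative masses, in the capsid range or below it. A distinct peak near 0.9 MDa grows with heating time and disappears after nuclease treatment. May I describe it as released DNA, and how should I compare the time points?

Capsids that repeatedly land on glass and leave can bring a broad false signal on both sides of zero mass. It distorts comparisons when samples differ in sticking, as unheated and heated rAAV8 do. Your recordings show essentially no unbinding at any time point, so that source is absent, and digestion identifies your peak as DNA. Go ahead with your assignment. Integrate the same peak window at matched dilution and recording time, check it against the buffer blank, and plot replicate counts against heating time as a relative measure of free DNA.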